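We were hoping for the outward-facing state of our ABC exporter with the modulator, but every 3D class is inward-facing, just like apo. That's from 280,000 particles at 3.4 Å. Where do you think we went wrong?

You may have done nothing wrong. Most ABC exporters rest inward-facing, and many modulators bind that state. Becoming outward-facing usually requires ATP to close the nucleotide-binding domains, so my best bet is that nucleotide was absent or was being hydrolysed too quickly for the closed state to accumulate.

First look for the modulator in your existing data. Refine locally on the transmembrane region, classify without alignment around the cavity, and compare with apo at the same resolution and sharpening. Extra density present in both half maps but absent from apo would suggest that you already have a useful complex.

To get the outward-facing state, I would mutate the catalytic Walker B glutamate to glutamine and add 5 to 10 mM MgATP for 5 to 15 minutes at room temperature or 37 °C just before freezing. Warming helps because closure can be slow on ice. With your present protein, try MgATP plus about 1 mM orthovanadate, from a stock adjusted to pH 10 and boiled until colourless. AMP-PNP is another option, but closes some exporters poorly.

If you already used a trap, the next possibility is that the modulator prevents closure. An ATPase titration is the quickest guide. Inhibition would fit an inward-locking compound, in which case try trapping first and adding modulator afterwards, accepting that the two may be incompatible. Stimulation suggests substrate-like behaviour, often with weak binding to the outward state. No effect and no density suggest poor occupancy, so check solubility and binding, and keep the compound in excess over protein.

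Finally, detergent can favour the inward state. If basal ATPase activity is poor or trapping fails without modulator, move into lipid nanodiscs.

Before another full collection, screen trapped protein with and without modulator, since closed domains usually show in 2D classes from a few hundred movies. More of the same particles are unlikely to help.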